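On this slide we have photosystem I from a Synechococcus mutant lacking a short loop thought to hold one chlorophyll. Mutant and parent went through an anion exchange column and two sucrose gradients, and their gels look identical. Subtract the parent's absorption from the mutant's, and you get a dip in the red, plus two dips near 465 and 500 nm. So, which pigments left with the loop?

If you said a chlorophyll and a carotene, you may have blamed the mutation for something the purification did. Loose carotenoid can ride through all those steps, and if the parent carries more, the mutant appears to have lost some. One extra carotene per monomer adds roughly 2% of the red peak height, which rivals the chlorophyll you are looking for. HPLC counts loose and integral pigment together, and replicates may repeat the same bias.

So ask which dips survive more purification. Dilute both samples twofold in sucrose-free buffer, and spin them side by side through fresh 10–30% sucrose gradients. Keep the detergent gentle, or you may strip integral pigments. Take the same oligomeric band and measure again. Correct the baselines, divide each spectrum by its area from 550 to 750 nm, and multiply by its chlorophylls per monomer.

Now overlay the old and new differences. Blue dips gone, red dip unchanged? That was loose pigment. Blue dips merely smaller? Spin again, because we have little evidence that three gradients always suffice. Assign only what holds steady.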